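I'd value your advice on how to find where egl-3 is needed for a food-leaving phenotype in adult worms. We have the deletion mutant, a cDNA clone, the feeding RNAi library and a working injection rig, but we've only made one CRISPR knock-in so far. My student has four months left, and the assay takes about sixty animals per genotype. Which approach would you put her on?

I'd put her on tissue-specific cDNA rescue in the deletion mutant. Arrays easily supply sixty animals, whereas feeding RNAi works poorly in neurons, the likeliest site.

- In month one, build egl-3::SL2::GFP under its own, rab-3 and intestinal ges-1 promoters. Inject at about 10 to 20 ng/µl with a fluorescent marker.
- In month two, score three lines each, blind, against array-negative siblings and N2. Measure speed too, since sluggish worms leave food less.
- Spend month three on neuronal subsets, using unc-17, eat-4 and tax-4 promoters cloned in advance, and keep month four for repeats.

Rescue shows where expression is sufficient. EGL-3 often rescues only from particular neurons, but for some phenotypes distant tissues may work too, possibly through secretion. If both rab-3 and ges-1 rescue, spend month three on tissue-specific removal instead. Testing necessity is best done with a floxed allele and Cre, if you can obtain the strains. Otherwise, inject cell-specific sense and antisense constructs, remembering that silencing can spread.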